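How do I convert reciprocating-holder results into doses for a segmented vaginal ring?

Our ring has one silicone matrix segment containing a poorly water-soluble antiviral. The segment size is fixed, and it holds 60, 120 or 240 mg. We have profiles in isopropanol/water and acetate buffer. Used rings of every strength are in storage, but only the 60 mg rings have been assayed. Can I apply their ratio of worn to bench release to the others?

You could end up crediting the 240 mg segment with a much larger dose than it delivers. Your ratio assumes that the silicone controls release at every strength. With only about 0.5–0.75 mL available, vaginal fluid may saturate although absorption never stops. Removal of dissolved drug then caps delivery, however well isopropanol/water separates the products.

See whether your buffer profiles coincide, which hints at such a cap. The vessel itself might be saturating, though, and this explanation rests on little clinical evidence. So assay the stored rings, and subtract residual from initial content. If two strengths lost about the same mass, far below their solvent release, and kept most of their drug, expect little gain from loading more.

For the conversion, describe each solvent profile with a burst and two exponential pools. Retain the fitted amounts, divide both rate constants by (1 + γ), and adjust γ until release at removal matches that strength's mean loss. Do this independently for all three, and only interpolate between them. The solvent test remains useful for discriminating batches.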